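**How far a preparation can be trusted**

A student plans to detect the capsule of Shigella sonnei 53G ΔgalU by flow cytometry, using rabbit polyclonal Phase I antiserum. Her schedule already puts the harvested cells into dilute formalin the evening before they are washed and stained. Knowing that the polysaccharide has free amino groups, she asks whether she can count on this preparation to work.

She can, because this is the very strain and antiserum for which the benefit is established. Although formaldehyde reacts with amino groups, the fixed bacteria stain brightly, and those without the polymer stay negative. It is live cells that give low, changeable readings, easily mistaken for missing capsule.

The assurance belongs to one recipe, so she should follow it exactly. She should harvest at OD600 0.5, suspend at 2 × 10^7 CFU/mL in 0.5% formalin in PBS, and agitate overnight at room temperature, then wash and stain at 1:5000 in the morning.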